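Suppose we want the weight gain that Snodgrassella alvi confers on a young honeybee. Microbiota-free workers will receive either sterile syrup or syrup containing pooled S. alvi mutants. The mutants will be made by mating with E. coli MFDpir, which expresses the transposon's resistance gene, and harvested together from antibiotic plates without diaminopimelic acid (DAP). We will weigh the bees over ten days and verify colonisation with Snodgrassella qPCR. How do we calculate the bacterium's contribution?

Start with D = mean gain in dosed bees − mean gain in controls. D estimates the effect of everything harvested from the plates, so assigning it to Snodgrassella requires that nothing else came along.

Now follow the preparation. Two species enter the mating, and the antibiotic spares the donor, leaving only DAP starvation to remove it. Bilophila libraries selected this way can yield E. coli DNA in the stool of germ-free mice, plausibly from surviving donor. Purity therefore cannot be assumed for our bees, and Snodgrassella qPCR carries no information about it.

The missing measurement is a direct search. Plate the dosing syrup and gut homogenates with and without DAP, under conditions verified to support a donor control but exclude Snodgrassella. Test colonies for pir.

If neither yields E. coli, report D as the Snodgrassella effect, with the detection limit. If either does, D describes a mixed exposure, and cell counts cannot apportion it between species. In that case, measure D again in bees fed pure S. alvi and use that value.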